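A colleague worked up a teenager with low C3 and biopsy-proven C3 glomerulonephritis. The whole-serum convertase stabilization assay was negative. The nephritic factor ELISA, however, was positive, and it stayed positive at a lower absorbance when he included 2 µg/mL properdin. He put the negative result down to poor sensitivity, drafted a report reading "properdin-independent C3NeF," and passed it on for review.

Most people would read two positive wells just as he did. Yet a properdin-inhibited antibody could explain all three results: serum properdin suppresses its activity, while the smaller ELISA dose leaves about half its binding. The lower absorbance cannot settle this, since independent antibodies also lose signal. For now, the report should give the values without a subtype.

The deciding experiment is to repeat stabilization with and without Salp20, a properdin inhibitor, at 6.25 µg/mL of undiluted serum. He should use half patient and half normal serum on rabbit erythrocytes, block C5 during assembly, and then develop lysis. Readings belong where controls have reached background, near 30 and 40 minutes untreated and 50 and 60 treated. Each mean is divided by its matching normal pool and judged against the donor mean ratio plus three standard deviations.

Activity appearing only with Salp20 indicates inhibition, whereas independence requires activity both ways. He should confirm with purified immunoglobulin in depleted and normal serum, then titrate properdin in the ELISA beside typed references. The clinical meaning of an inhibited result remains unknown.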